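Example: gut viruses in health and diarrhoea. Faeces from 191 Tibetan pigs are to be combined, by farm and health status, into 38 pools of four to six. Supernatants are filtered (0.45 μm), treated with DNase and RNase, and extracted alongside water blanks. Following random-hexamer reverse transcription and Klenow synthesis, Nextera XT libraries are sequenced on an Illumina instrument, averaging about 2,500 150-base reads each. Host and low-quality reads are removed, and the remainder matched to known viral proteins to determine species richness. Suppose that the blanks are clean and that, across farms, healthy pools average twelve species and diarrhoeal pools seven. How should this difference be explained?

A species is counted only if its reads reach the final search, so the first question is how many reads do. Filtration and nuclease treatment enrich virions, but leave some host and bacterial nucleic acid, and many phage reads match no known protein. If roughly 2 to 20% of 2,500 reads are identifiably viral, each count rests on 50 to 500 reads. With 100 such reads, a virus making up 1% of the community is missed over a third of the time, and one at 0.1% about nine times in ten. Faecal viromes are very uneven, so many species will fall in this range.

Shallow sampling would create a consistent difference only if it affected the groups unequally, but there are good reasons to expect that. Diarrhoeal faeces are dilute and often rich in shed host material, which uses up reads before being discarded computationally. A virus replicating heavily in one pig can also dominate its pool. If it takes 90% of the viral reads, every other species is sampled ten times less deeply, which could easily turn twelve detections into seven without any virus being lost.

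The preparation adds its own selection. Filters retain particle-bound virions, and nucleases destroy genomes in damaged ones, so mucus and sample condition could alter recovery. This is probably secondary to depth. Clean blanks argue against contamination, but say nothing about missed viruses.

The difference therefore cannot be taken as a loss of viral diversity in diarrhoea. It is most plausibly explained by fewer informative reads or greater dominance by a few viruses, although a real loss remains possible. Richness should be plotted against viral read count, and the libraries resequenced to millions of reads each. Pools can then be compared within farms, allowing for pool size, at equal sample coverage. Rarefying the present reads would not remove the effect of dominance.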